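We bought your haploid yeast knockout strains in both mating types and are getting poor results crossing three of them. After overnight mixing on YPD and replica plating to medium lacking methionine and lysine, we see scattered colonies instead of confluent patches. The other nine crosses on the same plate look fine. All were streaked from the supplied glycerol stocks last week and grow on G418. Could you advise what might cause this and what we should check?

With nine crosses working, the likeliest cause is that these three deletions impair mating. Please check the genes in SGD for mating defects and for auxotrophies, which would also stop homozygous diploids growing.

Next, cross each parent to wild type of the opposite mating type (BY4741 or BY4742). If the deletion is responsible, mating will often improve. If one parent still fails, check its mating type and deletion by PCR, as G418 resistance doesn't confirm identity. Also streak each parent on medium lacking methionine or lysine separately, since both parents sharing a requirement prevents selection.

Your scattered colonies may be usable diploids, so restreak them and confirm by MAT PCR. Otherwise, try covering the deletion with a plasmid. If any strain fails verification, send us its name, lot number and results.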